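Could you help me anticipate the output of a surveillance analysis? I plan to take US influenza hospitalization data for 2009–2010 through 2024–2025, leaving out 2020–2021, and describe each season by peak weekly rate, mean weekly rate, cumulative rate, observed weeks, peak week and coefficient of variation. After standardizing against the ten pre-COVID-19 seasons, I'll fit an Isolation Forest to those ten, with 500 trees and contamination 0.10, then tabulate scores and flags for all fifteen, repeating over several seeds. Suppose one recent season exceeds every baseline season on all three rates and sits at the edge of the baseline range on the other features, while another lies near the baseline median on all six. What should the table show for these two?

An Isolation Forest scores a season by how few random splits isolate it. Your severe season follows the outermost branch on essentially every feature, so its paths will be short. Splits fall only within the training range, so the score won't reflect how far beyond that range its rates lie. The median season lands among several baseline neighbours and will have long paths.

Could the flag simply reflect choosing 0.10? Contamination moves the cutoff without changing the ranking, and here places it between the two most unusual baseline seasons. That matters for borderline cases, but a season at or beyond the edge on all six features should rival or exceed the most unusual baseline season, while a central one should be far from the cutoff. With 500 trees, variation between seeds will be small.

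The table should show the severe season flagged, with one of the most anomalous scores, and the median season unflagged, with one of the least, consistently across seeds. In scikit-learn's decision function, they will be negative and positive, respectively.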